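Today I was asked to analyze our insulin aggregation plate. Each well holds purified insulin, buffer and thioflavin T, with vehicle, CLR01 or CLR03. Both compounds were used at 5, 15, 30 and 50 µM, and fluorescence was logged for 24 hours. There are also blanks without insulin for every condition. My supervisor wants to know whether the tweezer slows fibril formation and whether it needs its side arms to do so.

These curves arise because thioflavin T brightens when it binds amyloid fibrils, so fluorescence follows the assembly of the protein. CLR03 lacks the binding arms and tells me what the rest of the molecule does.

When would I distrust it at 50 µM? That would be when the signal depends on healthy cells. In fibroblasts without serum, CLR03 can reduce viability at doses where CLR01 does not, dragging down the control signal and hiding specificity. But my wells contain purified protein in buffer. Nothing in them can lose viability, so a cellular dose ceiling has no bearing here.

I will use all four matched pairs. I will subtract each condition's blank, extract the lag time and plateau from each curve, and express them relative to vehicle. Then I will compare CLR01 with CLR03 at each concentration. As with any dye assay, I will confirm a lower plateau by sedimentation or electron microscopy. If CLR01 delays assembly while CLR03 tracks vehicle, I will report that the effect depends on the arms.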